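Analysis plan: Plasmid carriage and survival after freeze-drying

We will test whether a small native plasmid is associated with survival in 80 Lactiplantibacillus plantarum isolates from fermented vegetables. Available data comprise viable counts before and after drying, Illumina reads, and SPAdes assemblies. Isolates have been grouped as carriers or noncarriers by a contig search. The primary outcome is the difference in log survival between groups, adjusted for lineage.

We will first recheck every noncarrier by mapping its trimmed reads jointly to the plasmid and its assembly. SPAdes can omit a well-sequenced plasmid entirely, including from its graph, which would put carriers in our comparison group and distort the effect.

Isolates will be reassigned if coverage spans almost the whole plasmid at carrier-like relative depth, defined as median plasmid depth over median chromosomal depth. Lacking validated thresholds, we will derive them from confirmed positive and negative controls. PCR on the sequenced extracts will decide uncertain cases before survival is modelled.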